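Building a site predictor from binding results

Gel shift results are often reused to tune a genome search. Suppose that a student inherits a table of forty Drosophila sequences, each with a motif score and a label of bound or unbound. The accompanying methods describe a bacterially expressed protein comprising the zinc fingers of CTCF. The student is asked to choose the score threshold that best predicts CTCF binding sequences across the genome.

The unbound labels must be verified before any threshold is fitted. Some may belong to real sites, because the finger region of fly CTCF does not always shift sequences that the complete protein does. Fitting to such labels can produce a cutoff that discards genuine targets. No general miss rate is available, so a numerical correction cannot repair the table.

First, relabel every fingers-only negative as undetermined. Then purify full-length GST-CTCF, which is obtainable in active form from E. coli, and verify that the approximately 120 kDa fusion is undegraded. Reassay the undetermined probes at several protein amounts, taking 0.2 µg as the starting point and including a validated site, unrelated DNA and GST by itself.

Given clean controls, move each probe that now shifts into the bound class. Reserve the unbound class for probes unaffected throughout a series that shifts the validated site, and omit any that were not retested. Only then compare sensitivity and specificity across cutoffs. The resulting predictor describes capacity for binding, while occupancy in chromatin requires its own measurement.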